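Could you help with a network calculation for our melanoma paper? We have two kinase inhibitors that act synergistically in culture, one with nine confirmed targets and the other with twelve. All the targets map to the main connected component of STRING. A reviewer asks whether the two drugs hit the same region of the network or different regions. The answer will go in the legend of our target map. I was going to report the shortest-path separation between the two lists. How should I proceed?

Your two sets are both drug target lists, and the claim concerns only where they sit relative to each other. Ordinary separation answers that question, so go ahead.

The measure causes trouble when a pair's pooled targets are compared with toxicity genes and closeness is read as danger. Synergistic pairs without warnings tend to be nearer both toxicity and disease genes than antagonistic pairs with warnings. Distinguishing benefit from harm then calls for propagation and enrichment. You are making no such inference, so you do not need them.

Here is the plan.

1. Fix the STRING release and confidence threshold, for example scores above 400. Treat the edges as unweighted, and confirm that all targets remain connected after filtering.
2. Call the target lists A and B. For each protein in A, count the steps to the nearest other member of A, and average these counts to get d_AA. Repeat within B for d_BB.
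3. For every protein in each list, count the steps to the nearest member of the opposite list. A shared target has distance zero. Average all 21 values to get d_AB.
4. Calculate s = d_AB − (d_AA + d_BB)/2. A negative value indicates overlapping neighborhoods, while a positive value indicates separated ones.
5. For context, repeat the calculation on 1,000 random pairs of lists with the same sizes and similar degrees, and see where your value falls.
6. Repeat at a stricter edge threshold. With lists this short, a few uncertain links can move the result, so say if the sign changes.

In the legend, give s, its three component distances, the number of shared targets, and the network version. Describe the neighborhoods as overlapping or separated, or as borderline if s is near zero. Your culture experiments remain the evidence for synergy, and this calculation supplies the description the reviewer requested.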